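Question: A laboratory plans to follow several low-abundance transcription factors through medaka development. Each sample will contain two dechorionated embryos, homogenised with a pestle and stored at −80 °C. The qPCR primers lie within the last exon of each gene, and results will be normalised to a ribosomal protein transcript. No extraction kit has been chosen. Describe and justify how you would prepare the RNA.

Model answer: The starting material holds two kinds of molecule that the detector cannot tell apart, so the measurement depends entirely on separating them. Separations are seldom complete, and their efficiency cannot be read from a description of how they work. What remains adds to the signal, and a test for it can be negative merely because it is insensitive.

Here, primers within one exon amplify both cDNA and genomic DNA. Carryover would exaggerate expression, and might make a factor seem to switch on earlier than it does.

The choice of kit has to come from experience. With a couple of zebrafish embryos, the gDNA Eliminator column in RNeasy Plus Micro removes almost all DNA unaided. The DNase bundled with RNAqueous Micro leaves more, some of which withstands a further digest, for reasons unknown. That limited evidence makes RNeasy a sensible first choice for medaka, subject to a pilot.

Prepare about five extractions with the column and five without, and treat half of each eluate with a heat-labile double-strand-specific DNase. Amplify 2 ng without reverse transcription, alongside no-template controls, targeting an ordinary gene and a medaka multicopy repeat, which should expose much smaller residues. Further digestion is optional if only the repeat appears weakly. If the gene appears too, adopt the digest and retest.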